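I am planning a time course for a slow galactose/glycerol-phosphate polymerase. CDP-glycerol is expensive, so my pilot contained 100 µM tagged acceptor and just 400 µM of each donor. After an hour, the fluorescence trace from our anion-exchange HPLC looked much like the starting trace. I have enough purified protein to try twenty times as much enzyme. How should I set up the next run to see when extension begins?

Switch your readout to a 25% polyacrylamide gel. Your donors allow only four repeats per acceptor on average. Because galactose reduces column retention and glycerol-phosphate increases it, even five complete repeats may leave the peak almost unmoved. The pilot could have worked.

Keep enzyme at 25–50 nM initially, since high concentrations can start chains without acceptor. Retain 100 µM acceptor, raise each donor to 5 mM, and quench aliquots at intervals. Prepare no-enzyme, no-acceptor and single-donor reactions too, plus wild type if yours is a variant.

Mix each aliquot with an equal volume of 2 M sucrose and load it beside unreacted acceptor. Confirm separation with known short products, because the gel may not resolve every repeat. Record fluorescence before staining with Alcian blue and silver, which can miss the smallest chains. Look for the earliest acceptor-dependent ladder or smear that differs from both the acceptor and the single-transfer products.

HPLC remains useful for single-donor reactions and for later samples containing longer polymer.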